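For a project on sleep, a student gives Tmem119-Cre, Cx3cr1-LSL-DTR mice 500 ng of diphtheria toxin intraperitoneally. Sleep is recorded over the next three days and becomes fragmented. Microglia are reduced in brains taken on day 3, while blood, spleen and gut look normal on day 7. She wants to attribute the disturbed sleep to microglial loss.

1. Which organ is missing, and how could she have known?

She omitted lung. Screening both drivers across organs would show that adult interstitial macrophages there express both.

2. Would adding it on day 7 suffice?

No. These cells vanish within a day, even at roughly one tenth of her dose, and recover in about a week.

3. What should she run?

She should give 0, 50, about 150 and 500 ng, counting both populations on days 1, 3 and 7. Fragmented sleep with lung loss alone would undermine her interpretation.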